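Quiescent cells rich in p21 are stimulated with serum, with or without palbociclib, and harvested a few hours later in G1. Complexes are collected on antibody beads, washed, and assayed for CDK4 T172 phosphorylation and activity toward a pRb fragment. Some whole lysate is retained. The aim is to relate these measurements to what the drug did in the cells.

Begin with what each antibody collects. For one D cyclin, let B be the amount of associated CDK4 carrying p21 and U the amount without it. Let b and u be their phosphorylated fractions. A cyclin pull-down reports

F = (Bb + Uu) / (B + U).

A p21 pull-down reports b, pooled across D cyclins. In untreated cells B dominates, so F is close to b. Because CDK4 helps activate these complexes by phosphorylating p21 at S130, one expects palbociclib to lower both.

That prediction assumes Uu stays small. If treatment leaves phosphorylated kinase p21-free, Uu grows, and F can hold steady while b falls. Activity divides between the pools similarly, and washing should remove the inhibitor before it is assayed. Cyclin-associated activity can therefore persist at a dose that inhibits CDK4 in cells. Neither pull-down can replace the other, which dictates the procedure.

1. Choose a G1 harvest by DNA labeling, and titrate the drug on whole-lysate phospho-T826 pRb divided by total pRb.
2. Divide each lysate among cyclin D1, cyclin D3 and p21 precipitations, measuring activity, CDK4, cyclin and p21.
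3. On two-dimensional gels, divide the most acidic CDK4 form by total CDK4. Calculate activity per CDK4, and report recovery, since ratios conceal redistribution.
4. If cellular phospho-pRb falls, do not raise the dose because F is unchanged. A lower b is supportive, although CDK2 or CDK7 inhibition also lowers it.
5. Include roscovitine throughout stimulation to show that a fall in F is detectable in these p21-expressing cells.
6. Test U directly by depleting p21 and precipitating cyclin D1 from the supernatant, where active kinase should remain.

The redistribution is inferred from qualitative blots in one cell line. Recheck it with other inhibitors, longer exposures, scarce p21 or overexpressed complexes.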